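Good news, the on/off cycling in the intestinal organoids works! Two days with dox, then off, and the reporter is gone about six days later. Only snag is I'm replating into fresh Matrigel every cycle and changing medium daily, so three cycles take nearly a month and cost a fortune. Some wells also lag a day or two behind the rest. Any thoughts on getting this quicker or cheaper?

My best bet is that most of those six days go on clearing stable reporter protein, with leftover dox adding a tail. To check, run qPCR at 0, 24 and 48 hours after washout. If the transcript falls quickly while fluorescence lingers, it's the protein. If it stays high, suspect dox.

I'd try these in order:

1. Use less dox for less time. Compare 50, 100 and 250 ng/mL with your current dose, for 12 or 24 hours. A lower peak clears sooner and leaves less to wash out.
2. Test washing the intact domes with three 20-minute soaks in warm basal medium, repeated the next day. If that matches replating, replate only when they need splitting.
3. Feed every two to three days after the first 48 hours off. Using 10 µL domes in 96-well plates and validated conditioned medium saves more.
4. If the protein is the bottleneck, switch to a PEST-destabilised reporter. It is dimmer and means making a new line, but could cut the off phase to about two days.

The lagging wells probably have larger domes or slower-growing organoids, since division dilutes the reporter, so standardise dome volume, fragment size and density. Also check where the late signal sits. Shed cells glow in the lumen, so if you score only the epithelium, you may be finishing earlier than you think.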